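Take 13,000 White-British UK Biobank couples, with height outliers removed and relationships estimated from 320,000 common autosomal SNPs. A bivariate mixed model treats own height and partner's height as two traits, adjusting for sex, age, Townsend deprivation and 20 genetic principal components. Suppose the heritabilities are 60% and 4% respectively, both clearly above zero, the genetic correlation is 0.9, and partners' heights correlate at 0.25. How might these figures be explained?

The model asks whether genetically similar people have similar trait values, even when the trait is measured on their partner. If people pair partly by height, alleles affecting their own height will also predict their partner's. The expected heritability of partner's height is then own heritability multiplied by the squared partner correlation: 0.60 × 0.25² = 3.75%, close to the observed 4%. Because the same variants drive both associations, the genetic correlation should approach one, as 0.9 does.

Assortative mating on a heritable trait therefore explains these figures. Genes influence a person's height, and people tend to pair with others of similar height. No separate genes for height preference are required.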